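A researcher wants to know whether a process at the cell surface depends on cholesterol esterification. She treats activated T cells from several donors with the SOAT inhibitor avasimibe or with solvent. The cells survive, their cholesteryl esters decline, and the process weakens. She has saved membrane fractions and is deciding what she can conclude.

Such data arise from everything a drug does to a cell. In activated human CD4+ T cells, avasimibe inhibits SOAT and also suppresses glucosylceramide synthase (GCS). Esters would fall whichever action weakened the process, so their decline cannot identify the cause.

We therefore need a trace of the second action. GCS turns ceramide into glucosylceramide, which is measured as hexosylceramide. A block lowers the product and may raise the substrate. Measure both in plasma membranes, then divide each donor's treated hexosylceramide/ceramide ratio by the solvent ratio. Values consistently under one suggest suppression.

Suppression still need not explain the phenotype, so the two actions must be separated. Run solvent, avasimibe, pactimibe and eliglustat together. Pactimibe, at a non-toxic dose giving similar ester loss, supplies the SOAT block, and eliglustat supplies the GCS block. If only eliglustat reproduces the phenotype, favour GCS. If only pactimibe does, with sphingolipids unchanged, favour SOAT. If both do, both may contribute. The GCS inhibitor D-PDMP cannot replace eliglustat, because it has additional actions of its own.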